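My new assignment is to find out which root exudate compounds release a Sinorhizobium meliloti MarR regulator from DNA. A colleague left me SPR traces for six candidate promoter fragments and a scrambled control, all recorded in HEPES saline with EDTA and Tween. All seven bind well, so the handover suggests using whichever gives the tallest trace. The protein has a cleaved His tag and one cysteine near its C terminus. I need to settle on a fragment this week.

SPR reports mass, so a tall trace can mean heavier particles rather than more occupied operators. With no reductant in that buffer, the terminal cysteine could be tying dimers together. That might explain why even scrambled DNA looks good, and I could waste the compound screen on an irrelevant fragment.

My first experiment will repeat my colleague's conditions with pre-reduced protein and fresh 1 mM DTT in both the buffer bottle and sample tubes. Salt, competitor and lower doses can wait, since they would leave any disulfides intact.

If the control falls away while some candidates persist, I will compare those at 10, 100 and 1,000 nM and choose among them, keeping DTT throughout the ligand work. If all seven persist, I will look into aggregation, electrostatic attraction and the chip surface.

There is little evidence on how widely this applies, and some MarR proteins actually let go of DNA when oxidized. I will compare both states and run untreated, reduced and peroxide-treated samples on a nonreducing gel. Even a clear difference would not establish redox regulation in the bacterium.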